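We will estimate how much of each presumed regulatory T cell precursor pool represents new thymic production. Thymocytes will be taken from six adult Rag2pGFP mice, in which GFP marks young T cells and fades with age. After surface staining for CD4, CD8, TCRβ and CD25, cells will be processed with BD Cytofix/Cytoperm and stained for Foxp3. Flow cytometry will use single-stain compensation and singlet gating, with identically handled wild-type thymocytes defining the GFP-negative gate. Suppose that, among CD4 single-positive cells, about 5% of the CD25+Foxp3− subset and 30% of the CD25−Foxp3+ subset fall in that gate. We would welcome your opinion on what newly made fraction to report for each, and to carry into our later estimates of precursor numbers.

A young thymocyte carries soluble GFP left over from its Rag-expressing stage, and loses essentially none during a short, cold surface stain. The vulnerable moment is permeabilization, when GFP could escape and make the cell look old. With Cytofix/Cytoperm, however, formaldehyde crosslinks the cytoplasm, so much of the GFP is retained, although somewhat dimmed.

Your numbers also argue against serious leakage, since 95% of the CD25+Foxp3− cells remain positive in the same tube. Foxp3+ precursors may be a few days older and dimmer, but with a GFP half-life of roughly two to three days, most should still clear the wild-type background. Explaining 30% negatives would require a large, very dim young population. Comparing total CD4 single-positive GFP profiles before and after fixation would readily reveal that much loss.

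This buffer also gives antibodies poorer access to nuclear Foxp3 than dedicated kits do. Some mature CD25+ regulatory cells could therefore appear Foxp3-negative, but with only 5% GFP-negative cells in that gate, they can barely affect its newly made fraction. Weak staining matters more for absolute subset sizes, so confirm that Foxp3 is clearly resolved.

I would report about 95% of CD25+Foxp3− cells and 70% of CD25−Foxp3+ cells as newly made. Multiply each mouse's subset counts by its own GFP-positive fractions, approximately 0.95 and 0.70, for your precursor estimates. The remainder are older cells, either recirculated or long retained, which GFP alone cannot distinguish.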